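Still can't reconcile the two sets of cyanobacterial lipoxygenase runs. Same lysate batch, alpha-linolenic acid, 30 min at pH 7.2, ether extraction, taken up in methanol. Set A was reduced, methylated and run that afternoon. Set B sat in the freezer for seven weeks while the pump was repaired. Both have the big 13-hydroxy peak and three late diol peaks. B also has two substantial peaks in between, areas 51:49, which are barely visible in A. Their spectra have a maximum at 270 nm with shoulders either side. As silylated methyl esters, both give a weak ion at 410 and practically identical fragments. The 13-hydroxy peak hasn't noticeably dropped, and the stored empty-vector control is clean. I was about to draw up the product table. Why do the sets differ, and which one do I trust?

Set A is the one to trust, but it probably misses a leukotriene A type epoxide that slowly reacted with the methanol in B. A mass of 410 fits a methoxy hydroxy derivative of linolenic acid as the silylated methyl ester, and the 270 nm band with shoulders indicates a conjugated triene. The 51:49 ratio and matching fragments suggest epimers from nonenzymatic attack. The clean control only tells me that their precursor requires the enzyme.

My first suspect is the 15,16-epoxytriene. Although leukotriene A4 hydrolyzes in seconds, some of this epoxide can apparently survive a neutral incubation and ether extraction. Water opens it to the 15,16-diol and two 9,16-diols, fitting the three late peaks, while methanol gives an equal 9-methoxy-16-hydroxy pair. Less likely, the diols exchanged an allylic hydroxyl for methoxy because acid carried over in the ether. The steady 13-hydroxy peak argues against that product or its hydroperoxide being the source.

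The epoxide is still an inference. The quickest check is to compare total diol area, relative to 13-hydroxy, in the existing runs. If B's diols have fallen by roughly what the new pair gained, that points to exchange, since the chromophores are similar, unless A's epoxide hydrolyzed during workup. If they haven't, I should look in A for an early triene peak missing from B, bearing in mind that an epoxide might not survive the column. After hydrogenation, m/z 201 would place the methoxy at C9.

To settle it, I can leave purified diols overnight in methanol with and without a trace of acid, using ethanol in parallel to look for the corresponding ion at 424. I can also quench a fresh ether extract into cold acidified methanol, then neutralize promptly. Immediate formation of the pair from the extract alone would support a surviving epoxide.

I'll draw up the table from A, confirm the proportions with a fresh incubation run the same day, and footnote the pair as probable methanol adducts. To estimate epoxide formation, I'll add B's adducts to its hydrolysis diols, since diols alone undercount it. Future extracts get washed to neutrality, dried and stored under argon at −80 °C in dry acetonitrile, with stability checked against a fresh run. B is worth keeping as reference material for the trapping experiment.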